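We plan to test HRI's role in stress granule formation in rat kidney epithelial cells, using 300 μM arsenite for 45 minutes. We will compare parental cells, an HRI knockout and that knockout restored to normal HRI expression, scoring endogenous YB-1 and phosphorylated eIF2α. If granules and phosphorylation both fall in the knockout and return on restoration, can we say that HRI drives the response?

Disabling a kinase and losing a response can mislead when the tool does a second job. Membrane biochemists face this with valinomycin, which is added to collapse a voltage but can also inhibit the enzyme being assayed. In your field, the PKR inhibitor C16 removes granules while sparing eIF2α phosphorylation, possibly by driving nuclear RNA-binding proteins into the cytoplasm.

That trap requires a treatment whose side activity can pass for loss of the target. You are removing the gene without an inhibitor, and restoring it would tie the defect to HRI. The matching changes in phosphorylation would also fit HRI's established role in sensing arsenite.

So yes, run the comparison as planned. With that result, report that HRI is needed for the normal granule response to this arsenite treatment.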